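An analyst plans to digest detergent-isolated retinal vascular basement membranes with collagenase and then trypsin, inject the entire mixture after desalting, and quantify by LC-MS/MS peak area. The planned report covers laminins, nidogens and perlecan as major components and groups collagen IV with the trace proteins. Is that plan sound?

The usual reasoning equates cleavage with disappearance, which underpredicts collagen IV. Start from what is measured:

Share = summed collagen IV peak area ÷ total matrix peak area.

A tryptic search misses most collagenase fragments of the helix, but the share depends on what remains relative to other proteins, so that loss alone cannot predict rank. In whole digests of these membranes, collagen IV remains a leading component, for reasons still unsettled. Its share may nevertheless understate its content. Keep the digestion, report collagen IV among the major components, and establish its share in a pilot.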